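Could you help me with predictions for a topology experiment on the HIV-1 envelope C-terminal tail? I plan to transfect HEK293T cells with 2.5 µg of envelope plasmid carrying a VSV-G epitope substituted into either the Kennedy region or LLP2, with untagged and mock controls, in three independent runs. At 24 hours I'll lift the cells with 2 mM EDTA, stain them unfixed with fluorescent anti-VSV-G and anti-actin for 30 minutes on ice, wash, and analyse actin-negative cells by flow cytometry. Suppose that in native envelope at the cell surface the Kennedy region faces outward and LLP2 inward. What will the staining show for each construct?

Your readout depends on whether antibody can reach the tag on an intact cell. EDTA lifting preserves surface proteins, staining on ice suppresses internalisation, and the actin gate removes cells leaky enough to admit antibody. That last step matters because much of the envelope protein is intracellular, and it should keep damaged cells from giving you a false outward signal.

The main thing I'd weigh is whether the substitution changes the protein. To reverse your result, it would have to move a segment across the membrane or nearly abolish surface delivery. The VSV-G epitope is only about eleven residues long and is no membrane-spanning sequence. In the Kennedy region it replaces an already hydrophilic, antibody-reactive stretch, so a change of side is unlikely. In LLP2 it could weaken the amphipathic helix's membrane association, but that would leave it in the cytoplasm, still hidden. Changes in trafficking are more plausible, although with the ectodomain, membrane anchor and main endocytosis motif retained, I'd expect them to alter brightness without eliminating surface protein.

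Poor surface delivery would matter most for interpreting LLP2, because an absent protein and an inward-facing tag both look negative. Staining a parallel aliquot with anti-gp120, and a permeabilised aliquot with anti-VSV-G, would confirm that the protein reaches the surface and that its tag is recognisable.

Given the topology you propose, I expect the Kennedy-tagged construct to give a clear VSV-G-positive population among actin-negative cells, while the LLP2-tagged construct stays at about the level of the untagged and mock controls. The Kennedy signal will probably be a modest shift or shoulder, since only some cells are transfected and envelope is continually retrieved from the surface. Both tagged constructs should stain after permeabilisation.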